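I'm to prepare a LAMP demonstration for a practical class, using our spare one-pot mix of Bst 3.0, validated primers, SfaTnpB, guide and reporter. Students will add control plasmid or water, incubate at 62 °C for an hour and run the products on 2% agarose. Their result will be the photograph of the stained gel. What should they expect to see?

This mix has a producer and a detector at one temperature, chosen to suit the producer. That can defeat an assay, because a catalytic detector needs little product but must remain active. With SfaTnpB, reporter signal disappears at 54–65 °C, possibly through heat or surplus amplicon, and the adjusted assay does best around 46–48 °C.

For that to mislead anyone, though, the answer has to come through reporter cleavage. Ours comes from stained DNA. The nuclease may well be silent in every tube, but Bst 3.0 still makes clear ladders in this mix at those temperatures, and ladders are what the class is looking for.

I'll keep 62 °C and use the mix as it is. The handout will tell students to expect a ladder in the plasmid lane and none in the water lane.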